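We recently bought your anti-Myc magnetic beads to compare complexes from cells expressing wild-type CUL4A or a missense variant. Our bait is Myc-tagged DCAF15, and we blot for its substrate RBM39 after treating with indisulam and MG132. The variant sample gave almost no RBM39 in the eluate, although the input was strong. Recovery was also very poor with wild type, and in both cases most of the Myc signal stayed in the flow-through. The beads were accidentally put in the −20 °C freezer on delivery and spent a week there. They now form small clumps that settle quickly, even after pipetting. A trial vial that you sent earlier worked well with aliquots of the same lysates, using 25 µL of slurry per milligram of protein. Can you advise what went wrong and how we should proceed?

Freezing has almost certainly damaged the beads. It can cause irreversible clumping and loss of binding capacity, which fits the Myc signal staying in the flow-through and the trial vial working with the same lysates. Please replace them, as pipetting or sonication is unlikely to restore performance, and store the new vial upright at 2 to 8 °C.

First test the new beads with wild-type lysate at your previous 25 µL of slurry per milligram, rotating for one to two hours at 4 °C. Blot equivalent fractions of input and flow-through for Myc, alongside the eluate. Most of the bait should leave the flow-through. If it doesn't, prepare fresh lysate in case the aliquots have deteriorated. Any remaining trial beads would make a useful positive control.

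The low RBM39 recovery doesn't yet tell you anything about the variant, because bait capture failed in both samples. When you repeat the comparison, keep indisulam at your treatment concentration in the lysis and wash buffers to preserve the complex, include controls without indisulam and without tagged bait, and normalize RBM39 to recovered Myc-DCAF15.

It is also worth blotting for DDB1 and CUL4A. RBM39 binds DCAF15 without needing the cullin, so a defective variant could show normal substrate recruitment but impaired assembly or ubiquitination.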